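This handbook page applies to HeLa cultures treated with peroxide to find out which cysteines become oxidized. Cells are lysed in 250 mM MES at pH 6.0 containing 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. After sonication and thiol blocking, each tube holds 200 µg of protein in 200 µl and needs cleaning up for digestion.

1. Keep the pH at 6.0, because SP3 bead capture typically collects 90% or more here, despite the negative charges on beads and protein.
2. Mix in 40 µl of carboxylate magnetic beads (50 µg/µl) for five minutes to disperse them.
3. Shake with 400 µl of absolute ethanol for five minutes. Even normally soluble proteins bind once denatured, probably by aggregation.
4. Magnetize for two minutes, saving the liquid so a gel can confirm capture.
5. Rinse twice with 80% ethanol to clear detergent and leftover blocker.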